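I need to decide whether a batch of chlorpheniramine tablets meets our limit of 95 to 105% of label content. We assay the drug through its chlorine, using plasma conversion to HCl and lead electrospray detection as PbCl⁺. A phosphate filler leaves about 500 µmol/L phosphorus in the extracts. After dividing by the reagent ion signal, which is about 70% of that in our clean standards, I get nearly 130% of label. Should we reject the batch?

Hold the decision, because your division could explain the whole excess. Lead is chloride-selective, as aqueous formation constants suggest, and phosphate converts its reagent ions to PbH₂PO₄⁺, which probably remains able to ionize HCl. Chlorine signal consequently falls only about a third as far as those ions do.

Spike a known amount of drug into placebo extract, subtract the unspiked response, and divide by the equivalent clean standard's response. Divide your unnormalized results by that factor. Tablet matrices are untested, so confirm spike recovery in batch extracts before judging compliance.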